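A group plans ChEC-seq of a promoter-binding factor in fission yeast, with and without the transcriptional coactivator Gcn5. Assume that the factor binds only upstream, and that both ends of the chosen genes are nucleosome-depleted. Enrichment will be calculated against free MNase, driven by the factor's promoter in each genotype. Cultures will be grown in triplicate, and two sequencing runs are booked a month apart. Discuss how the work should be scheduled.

**Model answer.** The order of work depends on an untested assumption, namely that the normaliser is indifferent to the manipulation. If it rises, the result falls, and if it falls, the result rises. The inhibitor CHIR99021 illustrates this: it can reduce the amount of its target kinase, lifting the phosphorylated-to-total ratio with no extra phosphorylated protein.

Removing a coactivator could similarly change free MNase's expression or its access to DNA. In budding yeast, a Mediator deletion can raise this control's signal despite depth scaling, so that retained binding looks lost. Neither the presence nor the direction of a shift can be assumed here, and a weakened control could conceal a true loss.

Western blots of fusion and free MNase should therefore come first. The first run should include both constructs in both genotypes, so that scaled controls can be overlaid during the intervening month. If abundance or tracks differ, the group should adopt log2(U/T), where U is the 500 bp upstream of a gene and T the 500 bp centred on its transcription end in the same library, provided the deletion doesn't selectively alter accessibility there. The second run completes the replicates, including free MNase, now an independently scored negative control that should read low and alike in both genotypes.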